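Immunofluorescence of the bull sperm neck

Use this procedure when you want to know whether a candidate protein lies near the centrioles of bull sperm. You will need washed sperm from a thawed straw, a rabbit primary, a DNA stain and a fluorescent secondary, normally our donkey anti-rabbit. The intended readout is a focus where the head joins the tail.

1. Begin with two slides of the mature sperm you will study, one given only secondary and one given no antibody. In mature Drosophila melanogaster sperm, most goat and donkey IgG conjugates label the centriolar region without a primary. Whether that carries over to cattle isn't established, which is why we check.
2. Photograph both at identical settings. A neck focus seen only with the secondary comes from that reagent.
3. Do not let immature testis cells stand in for these slides. In flies, earlier stages can be blank even when sperm are labeled.
4. If the donkey reagent makes a focus, try a chicken IgY or alpaca VHH anti-rabbit and repeat the pair. Such conjugates avoid the background in fly sperm. Include a known positive target, because a clean reagent is not necessarily a sensitive one.
5. Compare the primary with matched nonimmune rabbit IgG, since the earlier slides test only the secondary.
6. Stain for the candidate with whichever secondary leaves bull sperm necks blank alone and detects the positive target.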